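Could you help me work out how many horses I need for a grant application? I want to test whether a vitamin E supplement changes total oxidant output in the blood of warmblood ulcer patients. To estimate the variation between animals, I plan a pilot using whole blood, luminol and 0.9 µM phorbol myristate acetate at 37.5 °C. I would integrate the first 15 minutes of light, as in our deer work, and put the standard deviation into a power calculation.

Record the pilot until the light clearly falls, and only then calculate the standard deviation. In patients like yours, this assay peaks at around 50–60 minutes. Fifteen minutes would give you the variation in the early rise, which need not match the variation in total output, so your sample size could be wrong. Read every 5 minutes for 90–120 minutes alongside buffer controls. Choose one duration that covers the slowest curve's decline, for which 90 minutes is a reasonable first guess. Base the power calculation on control-subtracted areas over that duration.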